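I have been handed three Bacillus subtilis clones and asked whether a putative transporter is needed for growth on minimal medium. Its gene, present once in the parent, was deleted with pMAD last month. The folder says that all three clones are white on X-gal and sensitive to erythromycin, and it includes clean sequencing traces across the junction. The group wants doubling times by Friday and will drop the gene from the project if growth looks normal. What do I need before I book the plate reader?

I need to know that the gene is gone. A clone can pick up a copy elsewhere during pMAD construction, and my records cover only the native locus and vector markers. The evidence for this is slim, but an expressed copy could make us drop a gene that matters.

I will run PCR with both primers inside the deleted sequence, avoiding stretches shared with other transporters. Parental DNA must amplify, water must not, and each clone must amplify an unrelated locus. Only clones lacking the internal product go into the plate reader.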